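A metabolite that reproduces a drug's effect can become scarcer inside the treated cells, possibly because they export it into a large volume of medium, where it is hard to detect. Anyone testing only the biggest cellular increases would discard it.

More generally, a level on one side of a boundary is the net result of traffic both ways, and may move opposite to the process of interest.

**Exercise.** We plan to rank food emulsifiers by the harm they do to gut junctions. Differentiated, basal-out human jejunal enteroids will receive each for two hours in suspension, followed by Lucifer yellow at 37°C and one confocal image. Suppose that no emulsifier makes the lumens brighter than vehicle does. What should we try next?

**Solution.** Like the metabolite search, this screen accepts only increases within one compartment, and so overlooks anything that speeds departure. The lumen takes the place of the cell, and escape through junctions that of export. These enteroids can move Lucifer yellow into the lumen, probably using the apical transporter BCRP, and sound junctions trap it there. A damaging emulsifier would lower the signal and be passed as harmless. Higher doses would not rescue the ranking.

Since laboratories disagree about this accumulation, begin by checking whether vehicle lumens brighten over time. If so, stop reading brightness as leakage and rank by retention. Load with 100 µM dye for about 30 minutes at 37°C, then add the emulsifiers. Follow about 40 enteroids each for 90 minutes with calcium present, expressing lumen-to-bath intensity as a fraction of its starting value. Finish with 30 minutes of EDTA in excess of divalent cations. A sharp fall in the vehicle group would confirm that junctions were holding the dye.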